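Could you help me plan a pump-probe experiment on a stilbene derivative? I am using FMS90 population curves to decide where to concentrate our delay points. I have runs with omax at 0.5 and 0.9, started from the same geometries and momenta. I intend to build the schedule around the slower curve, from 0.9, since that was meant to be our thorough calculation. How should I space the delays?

Base the schedule on the 0.5 curve, or you may sample too late. In FMS90, omax is both the floor for parent-child overlap at spawning and the ceiling for overlap with existing functions after back-propagation. Raising it can block useful spawns, so your slower decay is probably artificial. Very low values can block them too.

First, rerun those starting conditions at 0.4 and 0.6 to confirm that the timing is stable. Then place delays densely where these curves fall, adding a few late points because a stable simulation can still be inaccurate.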